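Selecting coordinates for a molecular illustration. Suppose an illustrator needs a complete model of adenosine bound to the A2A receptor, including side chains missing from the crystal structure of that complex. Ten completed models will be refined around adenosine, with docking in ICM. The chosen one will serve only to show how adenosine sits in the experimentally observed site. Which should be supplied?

Superimpose each model's pocket on the crystal, and compare the ligand's position and contacts. These are the features that the picture must get right.

A different standard applies when models will rank compound libraries. In ICM screens of ligand-refined A2A receptors, some crystal-like models recover binders less well than the starting crystal, and some unlike it recover them better. An illustration ranks no compounds, so that difficulty does not arise. Supply the model that preserves the observed contacts with the smallest root-mean-square deviation of the ligand's heavy atoms.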